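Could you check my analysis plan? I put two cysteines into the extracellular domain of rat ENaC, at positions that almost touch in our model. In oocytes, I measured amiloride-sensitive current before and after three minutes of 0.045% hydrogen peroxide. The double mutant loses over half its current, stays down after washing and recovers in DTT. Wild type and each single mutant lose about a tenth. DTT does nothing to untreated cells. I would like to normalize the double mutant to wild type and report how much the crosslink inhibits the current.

Go ahead with peroxide and normalize to wild type, as you planned.

That calculation misleads when peroxide inhibits the channel through one engineered cysteine acting without its partner, possibly by oxidizing the thiol to a form that DTT cannot reduce. Wild type lacks that cysteine, so the extra loss gets credited to the link. The sign is a single mutant that loses more current than wild type and fails to regain it in DTT. Both of your single mutants match wild type, so your reference already accounts for the background loss.

1. For each oocyte, divide the amiloride-sensitive current after peroxide by that before, using the same time points throughout. Call this ratio R and average it for each construct.
2. Use wild type as the response expected without linking. Assuming independent effects, the general expression is R_single1 × R_single2 / R_wildtype, which reduces to R_wildtype when all three are equal.
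3. Calculate inhibition as 1 − R_double / R_wildtype, and carry the uncertainty of both means into the result.
4. Show all four constructs together, so readers can see that the extra inhibition requires both cysteines.
5. Include the washout and DTT traces. A change that persists through washing and reverses on reduction supports a link. Mention also that DTT alone had no effect, which gives you no reason to suspect bonds formed before the recording.
6. Describe the result as inhibition of whole-cell current. The effect on an individual linked channel also depends on the fraction of channels linked, which you have not measured.

Had either single mutant shown a substantial extra loss, it would have been worth trying 1 µM copper sulfate for about 40 seconds to obtain a cleaner estimate. With your controls, the recordings you already have answer the question.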